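Why would a useful reagent push a reading backwards? In mass spectrometry assays of uridine uptake, blocking the cells' other transporters more thoroughly ought to quieten the control. It can raise it instead, possibly because uridine, including the cells' own, can no longer escape.

With autophagy drugs, the surprise runs downward. They stimulate a recycling pathway that both produces and consumes the marker LC3, and in very active cells consumption can win. Both readings depend on departures that are easy to forget.

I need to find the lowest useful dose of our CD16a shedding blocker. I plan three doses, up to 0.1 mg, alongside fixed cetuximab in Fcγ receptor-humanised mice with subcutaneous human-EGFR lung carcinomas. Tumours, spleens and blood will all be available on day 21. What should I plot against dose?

Any staining curve would equate a stock with one of its flows, and could bend if treatment alters the rest. CD16a is my uridine or LC3, with internalisation as the forgotten departure. Tumour NK cells and macrophages can have less CD16a under effective combination treatment, probably because shedding isn't its only regulator there. I might therefore favour the weakest dose.

I'll plot the CD16a-positive percentage of blood NK cells, where the blocker prevents cetuximab-induced loss. I'll include isotype and cetuximab-only groups, with 7–10 mice each and a non-competing clone. Since I don't know the dose response, a pilot will size the loss and rescue. Then I'll choose the lowest dose that matches the protection at 0.1 mg.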